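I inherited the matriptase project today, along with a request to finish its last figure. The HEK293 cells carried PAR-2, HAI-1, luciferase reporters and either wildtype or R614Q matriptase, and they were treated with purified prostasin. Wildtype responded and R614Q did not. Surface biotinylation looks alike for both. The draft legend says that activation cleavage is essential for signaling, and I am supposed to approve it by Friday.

Zymogen-locked matriptase can ignore soluble prostasin yet signal about as well as wildtype when the cell makes anchored prostasin. Equal surface levels therefore cannot justify this legend.

I will repeat the transfection with 100 ng of full-length active prostasin plasmid per well in 24-well plates, leaving HAI-1 unchanged and adding no protein. Empty vector, S238A prostasin and S805A matriptase will be my negative controls. I will normalize firefly/Renilla to matriptase-free wells given the same prostasin construct. If R614Q now responds, cleavage is dispensable here, although I won't have proved that anchorage explains the difference.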